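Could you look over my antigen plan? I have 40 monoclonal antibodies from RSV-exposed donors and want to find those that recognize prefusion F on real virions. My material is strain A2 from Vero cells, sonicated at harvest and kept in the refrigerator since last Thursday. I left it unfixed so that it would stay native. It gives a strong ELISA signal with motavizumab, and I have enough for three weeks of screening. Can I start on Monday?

Replace that stock with freshly harvested, unsonicated virus, and use or fix it the same day. F refolds irreversibly without any treatment, so expect almost no prefusion form after three refrigerated days. Motavizumab binds both conformations and hides the loss.

Titrate virus beside stabilized prefusion F in a sandwich ELISA whose capture antibody blocks neither AM22 nor motavizumab. For each detector, multiply the standard concentration at a linear-range absorbance by the sample's dilution factor at that absorbance. Divide the AM22 result by the motavizumab result.

Choose your harvest time by this ratio, starting near 60 hours, and scrape and clarify cold. For three weeks of work, test formaldehyde at around 0.016–0.18% for 12–24 hours at room temperature, alongside untreated virus. Too little permits decay, and too much destroys binding. That window rests on thin evidence, so take the middle of your own range with a high ratio and retained total F.

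Dialyze into 550 mM sodium chloride, store at −80 °C, verify inactivation separately, and recheck aliquots throughout screening.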